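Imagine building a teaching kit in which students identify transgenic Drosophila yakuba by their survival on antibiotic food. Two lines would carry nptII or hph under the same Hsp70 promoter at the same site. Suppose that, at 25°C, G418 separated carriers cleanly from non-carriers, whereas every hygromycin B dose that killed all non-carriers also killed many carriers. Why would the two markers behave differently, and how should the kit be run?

An adult count records how many larvae tolerated a dose. Let N be the lowest dose killing all non-carriers, and C the highest that spares carriers. Selection requires a dose D with N ≤ D ≤ C. Both limits depend on the drug, and C also depends on the resistance enzyme, so sharing a promoter does not guarantee such a window.

In melanogaster homozygotes with Hsp70-CP6 at VK00033, nptII provides that window unheated, while hph provides it only with developmental heat shock. Most likely, basal expression makes too little enzyme and heat increases it, although general stress protection has not been excluded.

For yakuba, test whether heat opens the window. From 24 hours after setup, give vials 30 minutes at 37°C, three-quarters immersed, every two days for a week. Remove the parents and rear two weeks longer at 25°C. Include both genotypes, several doses and unheated counterparts, and divide each count by its equally treated solvent control.

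If a window appears, use its lowest dose with heat. Otherwise, adjust the doses or build the kit around G418.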